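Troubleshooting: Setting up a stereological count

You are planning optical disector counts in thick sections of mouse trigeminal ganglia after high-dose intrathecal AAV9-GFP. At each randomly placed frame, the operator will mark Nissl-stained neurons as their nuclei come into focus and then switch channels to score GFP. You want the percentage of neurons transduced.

Random sampling cannot rescue unmarked cells. After this treatment, some intensely GFP-positive mouse sensory neurons are Nissl-negative, so your percentage may be an underestimate.

Continue marking on Nissl, but revisit frames in the highest-expressing ganglia with GFP unsaturated. Add unstained green neurons with visible nuclei to both counts. Should that alter your conclusion, try it throughout and give both estimates, since adding only positives is unvalidated and may exaggerate transduction.

Lesions are milder here than in dorsal root ganglia, where satellite glial nodules replace some neurons. Still grade damage separately, and if you see lesions, report per surviving neuron.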